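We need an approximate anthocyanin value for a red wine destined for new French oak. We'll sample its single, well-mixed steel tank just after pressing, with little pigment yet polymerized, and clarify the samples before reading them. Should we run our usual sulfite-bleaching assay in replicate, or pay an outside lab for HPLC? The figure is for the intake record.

Suspended yeast would be most people's worry at pressing, but you are clarifying it away. What caught my eye was an estimate made by difference, since these become unstable when the two terms are nearly equal. That probably contributes to the 30–50% coefficients of variation this assay can show among year-old barrels, where much of the pigment resists sulfite. Uneven oxygen entry may add to it. For such wine I would pilot HPLC before committing to dozens of barrels.

Neither explanation has anything to work on in your tank. With little polymerized pigment, the term you subtract is small and most of the signal remains. There are also no separate barrels to drift apart.

Use your usual assay. Draw from the mixed tank, clarify, run your normal replicates, and enter their mean and spread in the record with the method's name.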